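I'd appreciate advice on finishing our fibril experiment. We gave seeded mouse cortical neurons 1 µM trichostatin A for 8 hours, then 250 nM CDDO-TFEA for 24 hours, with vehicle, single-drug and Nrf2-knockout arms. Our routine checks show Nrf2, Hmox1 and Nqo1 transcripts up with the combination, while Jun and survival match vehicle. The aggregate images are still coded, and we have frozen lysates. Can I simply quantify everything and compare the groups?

A hasty verdict that your result is confounded by drug stress would be mistaken, and would cost you a needless round of titrations. That concern applies when an activator harms neurons, as tBHQ does from about 10 µM. Jun then rises, and α-synuclein can stay level despite target induction, perhaps because oxidative stress opposes Nrf2. Your treatment engages the pathway with Jun and survival unchanged, so go ahead with the ordinary comparison.

1. Score aggregate staining per neuron with one fixed threshold before decoding the images.
2. Average within each independent culture, and compare the combination with vehicle and both single drugs. A working combination should remove roughly half the staining, while neither drug alone should lower it.
3. Test whether the effect disappears in knockout neurons, since this is what ties it to Nrf2.
4. Blot the lysates. Phospho-Ser129 and Triton-insoluble α-synuclein should decline, with soluble monomer spared.

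Report the estimate and its confidence interval at face value, as a short-term effect on protein burden in cultured cortical neurons.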